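Why should two improvements cancel each other? Anchoring an enzyme on yeast fat droplets can raise a pathway's output, yet anchoring two individually helpful enzymes can yield less than the better one alone. They probably compete for droplet surface. Poor performance may therefore say more about what else draws on a resource than about the component being tested.

**Worked case**

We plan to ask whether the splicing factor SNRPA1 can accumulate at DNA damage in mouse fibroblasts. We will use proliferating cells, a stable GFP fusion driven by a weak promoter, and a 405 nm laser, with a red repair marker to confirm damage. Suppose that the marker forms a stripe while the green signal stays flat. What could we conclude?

The assay adds a second demand on something already in use. If the total is fixed, the newcomer can draw only on the remainder. Here the protein is the counterpart of the droplet surface, and spliceosomes and lesions are the two claimants. Recruitment would read low, and we might wrongly declare the protein unable to bind damage. We could conclude only that none detectably accumulates under these conditions.

In human U2OS cells, weakly expressed SNRPA1 barely responds until transcription or splicing is inhibited, probably because too little is free. In fibroblasts this is a suspicion to test. Try two to four times higher expression, recording nuclear brightness before damage. Also give the original line an hour of vehicle, 50 μM DRB or 100 nM spliceostatin A, treating these doses as starting points. Stripes with extra protein and with both inhibitors would support a limiting free pool, though they would not show that the endogenous protein normally accumulates.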